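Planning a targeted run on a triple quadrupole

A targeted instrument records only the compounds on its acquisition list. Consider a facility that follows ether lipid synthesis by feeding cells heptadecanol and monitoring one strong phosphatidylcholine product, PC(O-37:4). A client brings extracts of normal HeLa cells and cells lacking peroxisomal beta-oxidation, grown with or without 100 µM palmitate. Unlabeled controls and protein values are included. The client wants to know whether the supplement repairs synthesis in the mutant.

The acquisition list needs an ether phosphatidylethanolamine (PE) before any sample is injected. Palmitate can return the mutant's ether PE synthesis to nearly normal without changing its ether PC, so the existing assay would report failure. Palmitate also depresses ether PC labeling in normal cells, which shrinks the difference between lines without any mutant recovery.

Monitor PE(O-39:7) as the deciding marker and retain PC(O-37:4) as a secondary one. Include PE(14:0/14:0) and PC(14:0/14:0) as their respective standards, ideally added before extraction. Then calculate, in arbitrary units:

Abundance = (marker area / class standard area) × standard amount / mg protein.

Synthesis = labeled abundance − matched unlabeled abundance.

Ask whether palmitate raises PE synthesis within the mutant, and compare the result with normal cells both with and without supplement. Do not add the two channels, since the unresponsive PC signal would reduce the apparent fold recovery.

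A few extra ether PE transitions let you verify that the marker represents its class. Support for this pattern covers only one dose and labeling time, so inspect both classes whenever conditions change.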